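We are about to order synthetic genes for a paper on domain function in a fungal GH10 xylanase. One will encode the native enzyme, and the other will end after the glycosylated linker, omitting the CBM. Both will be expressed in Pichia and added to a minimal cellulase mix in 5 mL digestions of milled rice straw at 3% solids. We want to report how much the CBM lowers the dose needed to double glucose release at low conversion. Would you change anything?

Dropping only the CBM is the standard control, but it leaves a linker that can itself be a liability on rice straw. That form can require roughly quadruple the bare domain's dose, probably through off-target sticking to the solids, and your design would credit the whole gap to the CBM. The effect isn't consistent across labs, so test for it directly.

Express the bare domain in Pichia too, and digest well below the lowest of the three melting temperatures. Should the bare domain melt a few degrees early, a short extension past its final helix is worth trying, to be kept only if it restores stability.

Run replicated series from 0 to about 60 nmol per gram of glucan for 24 hours. Interpolate the dose D for doubling and for a few other targets, with confidence intervals. Present D(bare)/D(native) as the combined benefit of CBM and linker, alongside D(linker-ended)/D(bare) as the apparent linker effect. One truncation suffices only if the two agree within error.

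Add the third gene to your order.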